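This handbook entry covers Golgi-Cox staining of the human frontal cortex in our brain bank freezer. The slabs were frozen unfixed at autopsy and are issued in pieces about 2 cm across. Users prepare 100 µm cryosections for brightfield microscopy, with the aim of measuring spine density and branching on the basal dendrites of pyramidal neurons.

Most people first try the standard room-temperature incubation. That lets thawed tissue digest itself, and most stainable neurons may be lost.

1. Pre-chill the stain (1% each of potassium chromate, potassium dichromate and mercuric chloride) so that it cannot warm the sample. Do not substitute silver nitrate, which mainly marks vessels in the cold.
2. Trim to 3 mm as soon as the tissue can be cut, and immerse it without delay, because decay resumes on thawing.
3. **Stand the sealed jar in ice water in the dark, and keep topping up the ice.** This matters most, because cold slows autolysis. A 4 °C refrigerator is the fallback.
4. Supply fresh, cold stain on days 1, 8, 15, 22 and 28 to replenish the reagents.
5. Wait until day 30, because spines and branches fill later than somata. Distal tips may still be missing.
6. Soak in 30% sucrose for three days to protect the tissue during cryosectioning.
7. Check against a warmer piece matched for donor, region and depth, because the gain in frontal cortex is unmeasured.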